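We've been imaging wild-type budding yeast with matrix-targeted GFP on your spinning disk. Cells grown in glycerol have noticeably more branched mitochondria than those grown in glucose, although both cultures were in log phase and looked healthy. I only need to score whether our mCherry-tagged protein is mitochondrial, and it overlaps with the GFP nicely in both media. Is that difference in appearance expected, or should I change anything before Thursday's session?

Yes, that difference is expected, and you don't need to change anything for Thursday. Glucose represses respiration, so cells keep a fairly sparse network of tubules. Glycerol has to be respired, so they build a larger, more branched one. Good overlap with matrix GFP in both media is just what you want for scoring your protein as mitochondrial.

Either medium will do, so use whichever gives the clearer mCherry signal. For the images you plan to keep:

- Take z-stacks through the whole cell at about 0.3 µm steps, capturing both channels at each plane so that moving tubules stay aligned.
- Judge overlap in single planes, since projections can superimpose unrelated structures.
- If you haven't already, image a GFP-only strain at the same settings to confirm that the red signal isn't bleed-through.
- Mount cells in their own growth medium and use a fresh slide every ten minutes or so, because mitochondria can fragment under a coverslip.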